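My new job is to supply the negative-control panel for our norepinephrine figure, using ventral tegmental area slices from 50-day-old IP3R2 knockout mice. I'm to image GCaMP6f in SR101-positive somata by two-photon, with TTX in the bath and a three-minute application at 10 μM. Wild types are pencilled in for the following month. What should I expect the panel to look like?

Mistaking neurons for astrocytes isn't much of a risk, given the SR101 label. What bothers me is that this control is called negative on the strength of its reputation in other places. Cells in a new location may have a second way to make the same signal, so closing the familiar route needn't stop it.

IP3R2 deletion does largely quiet somata in other regions. In this one, stored calcium can still get out, probably through other IP3 receptors. If I expected flat lines, I might blame the genotyping and throw away real responses. I should be ready for some nine tenths of the cells to show a low, lasting rise, around a third as tall as the big wild-type oscillations. That's only one lab's picture, so I need to test it here.

Wild types must move to the front of the queue. This dose can activate practically all of their somata, yet in other hands even 40 μM does nothing obvious, and the discrepancy is unexplained. If mine don't respond, I'll check the setup on hippocampal astrocytes. If they do, I'll pick cells in both genotypes at 820 nm, record at 920 nm, and fix F0 before the drug so that plateaus survive the analysis. The panel will show traces side by side, with peak and area for the minute after onset.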